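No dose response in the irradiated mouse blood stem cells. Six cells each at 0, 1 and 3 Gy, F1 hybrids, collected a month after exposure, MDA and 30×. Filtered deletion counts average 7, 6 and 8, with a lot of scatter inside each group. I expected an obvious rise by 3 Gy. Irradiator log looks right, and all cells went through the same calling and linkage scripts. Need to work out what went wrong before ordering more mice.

My best bet is that these counts are mostly MDA artifacts, with too few real deletions recovered to show above them. If these are structural deletions, seven per control cell is already suspicious, since normal young blood stem cells should carry about zero or one. Using the same scripts everywhere doesn't give every cell the same error rate.

First I'll measure sensitivity, which the F1 gives me for free. I'll run known deletions between the parental strains through every stage, bypassing germline subtraction, and tabulate recovery by cell and size. Absence from the raw calls points to dropout or the caller, so I'd drop cells with poor allele balance and correct the rest for recovery. Loss at linkage while SNPs pass suggests that reads ending near breakpoints are being scored as reference. There I'd realign against both alleles, ignore ambiguous reads, and test allowing one reference read on the deletion haplotype, with no deletion reads on the other.

That admits more artifacts, so I'd set minimum support per cell. Errors fade as support rises, so the cutoff belongs where the candidate rate per phaseable position levels off, provided there are enough candidates to see it.

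Next I'll inspect the roughly 125 surviving calls and any rescued ones, blind to dose. A real deletion should remove one parental haplotype across its span, though a lone intact-looking read may just be misaligned. Chimeras usually leave that haplotype present, and slippage errors cluster in tandem repeats. I'll remove those and any calls shared between mice, then recount small and large deletions separately. Radiation should add deletions outside repeats with little or no microhomology, so I need to check that my size cutoff isn't excluding the short ones.

If the calling holds up, the effect may just be small. A month allows badly damaged cells to be lost, and six noisy cells per group could hide a few extra events, especially if they came from one mouse. I'll simulate power using the measured sensitivity and scatter. Dosing is the least likely fault, though any early blood counts would help confirm it.

No new mice yet. If I have viable frozen marrow, I'll grow single-cell colonies from 0 and 3 Gy and sequence about six each at 30× without MDA. Otherwise that becomes the next pilot, with at least three mice per dose.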